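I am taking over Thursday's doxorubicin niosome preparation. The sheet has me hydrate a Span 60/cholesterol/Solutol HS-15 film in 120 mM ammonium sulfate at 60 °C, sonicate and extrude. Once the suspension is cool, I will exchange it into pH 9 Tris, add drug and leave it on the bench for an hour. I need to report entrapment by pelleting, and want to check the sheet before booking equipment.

The 60 °C deserves a moment's thought, because these niosomes entrap less doxorubicin when they are held that hot with the drug. In Tris, heated loading would cost me about half the entrapment.

Here, though, the only heated step is hydration of the drug-free film. Span 60 has its transition at 53 °C, so I need to be above that to hydrate it properly. At that stage the ammonium sulfate is the same inside and outside, and there is neither a gradient nor any drug to lose. The gradient first appears at the buffer exchange, by which time everything has cooled.

That leaves nothing to correct. After the hour on the bench, I will save some suspension and spin the rest at 4 °C. I will dilute suspension and supernatant equally in 1:1 isopropanol and Tris, read at 482 nm against matched standards, and report measured entrapment as 100 × (1 − supernatant/total). I am booking the 60 °C bath and following the sheet as written.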